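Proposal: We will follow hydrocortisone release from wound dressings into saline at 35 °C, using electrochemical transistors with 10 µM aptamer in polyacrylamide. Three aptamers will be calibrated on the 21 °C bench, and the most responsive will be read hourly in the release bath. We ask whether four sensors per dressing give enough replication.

Review: Replication depends on signal size, and here candidates are judged under one condition but employed under another. Each has its own best conditions, so the order may change. Two gene promoters that tie in a fish egg's cytoplasm, for instance, differ widely in its yolk.

Here the bench could select an aptamer that is silent in the bath, or that reports release backwards. Dilute gels can sense this neutral steroid, evidently through capacitance, but the signal can vanish or reverse with temperature while binding persists, probably because refolding changes.

First test three gels per aptamer at controlled temperatures of 21, 25, 35 and 37 °C, subtracting a separate blank at each. Choose one with a strong, consistent sign around 35 °C, and calculate replication from its scatter there.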